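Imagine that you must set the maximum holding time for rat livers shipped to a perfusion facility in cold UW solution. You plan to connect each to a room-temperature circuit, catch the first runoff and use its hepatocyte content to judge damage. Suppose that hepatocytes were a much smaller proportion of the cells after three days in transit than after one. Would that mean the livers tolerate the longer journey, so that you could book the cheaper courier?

The cells in the first runoff are not a full inventory of the damage done in storage. In rat livers handled this way, the hepatocyte proportion of that runoff is about eight times lower at 72 hours than at 24, although the injury is worse. So our supposed result is just what badly damaged organs would give you, and it offers no support for slower shipping.

Why does it happen? Perhaps the worst-hit cells have already burst, or come loose only after prolonged perfusion. Slow washout or dilution by other cells could also contribute. Fortunately, you can repair the ranking while that question stays open.

Here is what you do. First, lead the initial 100 ml away from the circuit. Second, recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein, at 21 °C, for 3 hours. Bring the pressure up to 5 mmHg across 30 minutes, and never let flow pass 25 ml/min. Copy all of this, because you are changing timing, volume and recirculation together.

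Third, sample the accumulated medium. Count whole, nucleated cells that carry ASGR1 and lack leukocyte and endothelial markers. Those are your presumed hepatocytes. Divide by all nucleated cells. You should expect almost none from fresh livers, roughly one in six at a day, and roughly one in two at three days.

Fourth, report absolute numbers, since some of that climb comes from other cells being released less.

Fifth, check your own setup by measuring proportion, count and the enzyme AST in both fractions from a few livers at each holding time. If only the early proportion is backwards, other cells are diluting it. If the count is backwards too, while early AST is higher at three days, the early count is overlooking real injury.

One-day livers scatter widely, so compare groups instead of passing or failing individual organs. Base your shipping policy on the recirculated samples, and meanwhile keep the faster courier.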